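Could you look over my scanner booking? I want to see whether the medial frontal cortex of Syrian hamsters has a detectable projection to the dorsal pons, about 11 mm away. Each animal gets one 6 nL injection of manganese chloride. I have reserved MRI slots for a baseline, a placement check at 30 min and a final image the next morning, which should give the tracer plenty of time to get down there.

Add a scan at 6 h. At roughly 5 mm/h, manganese covers 11 mm in just over two hours, and so small a deposit largely empties within a day. A direct brainstem target may therefore have faded by morning, while nearer regions fed through the striatum are still brightening. Calculate 100 × (S(t)/S(30 min) − 1) from normalized regional intensity S at 6 h and 24 h, and check that the injection site dimmed. This timing comes from limited mouse evidence, so pilot it in a few hamsters.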